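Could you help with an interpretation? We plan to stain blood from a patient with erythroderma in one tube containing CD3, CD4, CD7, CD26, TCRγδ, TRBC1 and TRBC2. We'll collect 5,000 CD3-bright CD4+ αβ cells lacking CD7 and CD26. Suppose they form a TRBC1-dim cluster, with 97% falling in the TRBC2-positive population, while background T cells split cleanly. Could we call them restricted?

Too few events would be the usual concern, but 5,000 is far above the 200 needed.

A weak signal does invite caution when it is the only evidence for choosing between two identities. With TRBC1 alone, benign T cells can form a dim subset that gets mistaken for a clone. That mistake depends on the other isoform going unmeasured, however, and your tube measures it directly, in cells selected by unrelated markers. A polyclonal population would divide between the isoforms, as your background cells would.

So yes, 97% comfortably exceeds the 85% threshold. Report a TRBC2-restricted population, with its size and phenotype, for interpretation alongside the clinical findings.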